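When you assemble a haploid reference from one diploid individual's long reads, one purge_dups pass can leave too many haplotigs, the redundant allelic contigs. In practical experience, repeatedly removing their reads and reassembling eventually leaves none flagged, and contiguity typically rises in the first rounds. Purging alone does not rebuild contigs, so a purged draft can understate the contiguity your reads allow.

**What should I do if one purge is not enough?**

I recommend this loop, although it has not been compared with re-purging and joining contigs. Each round costs a full assembly and discards reads.

1. Flag haplotigs with purge_dups, reviewing its depth cutoffs each round because removing reads lowers depth.
2. Align reads uniquely to the whole assembly, including haplotigs, with LAST and last-split.
3. Remove reads aligning to haplotigs and reassemble from scratch.
4. Repeat until no haplotigs are flagged, saving every assembly.

Choose the round that best balances contiguity and few duplicated single-copy orthologs (BUSCO genes). It need not be the last. Reject rounds that lose appreciable BUSCO completeness.

**Why would discarding reads help?**

One untested explanation is that removing one haplotype leaves fewer forks in the assembly graph. Alternatively, purge_dups may flag real repeats or recent duplications, so contigs lengthen because difficult sequence is lost. BUSCO scores can miss such losses.

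**How do I know it is helping?**

If you run the loop, compare your chosen round with the re-purged first draft, before any joining. Measure contiguity and BUSCO scores identically. If the loop is no better, keep that draft. Better scores fit either explanation, so also map the unfiltered reads to the chosen assembly. Joins that no reads span, or new regions at twice normal diploid depth, suggest misjoins or collapsed copies. If you find these, restore the affected reads or choose an earlier round. Otherwise, keep the assembly, although small losses remain possible.

**When should I use it?**

This experience covers Flye assemblies of roughly 60 Mb tunicate genomes, starting from long Nanopore reads at over 100-fold coverage. Elsewhere, especially in repeat-rich genomes, do not assume the loop preserves real sequence.

Skip it if one purge suffices, the sample is haploid or nearly homozygous, or you need both haplotypes. With marginal coverage, purge and scaffold using all reads. With deep coverage and persistent haplotigs, run the loop and keep the best round.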